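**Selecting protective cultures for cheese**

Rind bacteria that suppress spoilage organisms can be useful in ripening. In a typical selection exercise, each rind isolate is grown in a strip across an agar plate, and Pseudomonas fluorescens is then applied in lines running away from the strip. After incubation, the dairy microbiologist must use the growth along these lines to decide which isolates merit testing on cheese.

Inhibition does not always weaken with distance from its source. An indicator may grow against the producing strip and disappear farther out, so measuring only the adjacent clearing can assign zero to an active culture.

Reliable reading begins with uniform inoculation. Swab a 0.5 McFarland suspension in long lines about 2 cm apart, marking both ends. Avoid a small loop, which runs short of cells and imitates distant inhibition. Prepare identical lines on producer-free agar of the same type and age.

Examine each line in full against these controls, dividing it into normal, impaired and absent growth. For each affected segment, calculate length as end distance minus start distance, measured from the strip's edge. Sum impaired and absent lengths separately. An isolate is inactive under these conditions only when no segment differs from the controls.

Retest distant inhibition with fresh inoculum, swabbing in the opposite direction. A true zone keeps its position, whereas depletion follows the stroke. The pattern is known from limited observations with Streptomyces, and its frequency among dairy cultures is unknown.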